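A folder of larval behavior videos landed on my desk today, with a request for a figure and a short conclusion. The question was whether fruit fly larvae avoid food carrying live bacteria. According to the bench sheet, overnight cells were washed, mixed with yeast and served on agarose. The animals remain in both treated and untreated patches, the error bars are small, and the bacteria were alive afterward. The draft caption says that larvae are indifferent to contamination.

Signing off on "indifferent" could mistake a missing stimulus for a missing response. With stationary-phase Erwinia carotovora Ecc15, larvae stay on agarose yet begin leaving within minutes on nutrient agar. Presumably the plate revives bacterial metabolism in a way yeast cannot. Neither survival nor tight error bars tell me that a repellent was ever made.

So I need a repeat with LB agar and agarose side by side. I'll use 100 µL of cells at OD600 200 in PBS per 0.5 g of yeast, and give each 100 µL portion 30 minutes on its plate at room temperature. Then I'll track the share of at least 40 rinsed second instars that leave over 2.5 hours or more in darkness, with three plates on three separate occasions.

LB plates with clean yeast, dead cells or harmless E. coli should keep their larvae on the food, while live Ecc15 should lose most, at equal bacterial doses. Our organism may act slowly or not at all. For now, the caption can only say that larvae stayed on agarose during these recordings.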